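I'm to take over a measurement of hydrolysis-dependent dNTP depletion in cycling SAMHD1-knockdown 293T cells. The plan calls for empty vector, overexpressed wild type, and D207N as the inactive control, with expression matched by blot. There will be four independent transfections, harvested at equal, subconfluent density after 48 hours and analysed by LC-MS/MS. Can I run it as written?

Crowding would alter dNTP pools, but harvesting at equal, subconfluent density deals with that. What gives me pause is an abundant point mutant serving as zero, since anything merely turned down can become significant when driven hard. Even fully repressed T7 promoters give more output as polymerase levels rise. With SAMHD1, the regulatory mutant D137A looks dead after purification yet can partly drain cellular pools, though the evidence across labs is mixed and I'd have to check it if I used it.

For that to happen, there must be a working catalytic site for the cell to coax into action. D207N damages that site itself. In these cells, with overexpression and this harvest time, it leaves dNTPs near the empty-vector level, as the planned vector samples will let me see.

So the control is the right one, and I have nothing to add. I'll run the four transfections and report wild-type depletion against D207N.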